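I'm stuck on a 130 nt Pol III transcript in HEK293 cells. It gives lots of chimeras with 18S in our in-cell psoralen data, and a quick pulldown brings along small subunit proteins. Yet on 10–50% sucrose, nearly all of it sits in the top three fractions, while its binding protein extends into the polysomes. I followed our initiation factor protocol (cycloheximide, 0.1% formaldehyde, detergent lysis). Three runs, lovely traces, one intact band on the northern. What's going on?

Most likely the RNA binds 40S in cells but lets go during lysis or the spin. A labile RNA can need far more than 0.1% formaldehyde, however lovely the trace. Psoralen traps base pairing, and a quick pulldown leaves less time for dissociation.

1. Try 0, 0.5, 1, 2 and 3% formaldehyde for ten minutes at room temperature, quenching with glycine. Fixed cells resist lysis, so add sonication on ice (five 10-second bursts, about 30% output), which fixed polysomes survive. Before extraction, digest fractions with proteinase K and sarkosyl for an hour each at 42°C and 55°C. Choose the dose where the RNA's share at 40S and heavier plateaus, or the highest that lyses well, possibly around 2%. Accept broader peaks, but check that eIF3 stays concentrated at 40S, since fixation can trap bystanders.
2. Only a small share may be bound. A few percent of an abundant Pol III transcript could explain both the chimeras and the pulldown, with the protein also binding polysomes independently. Pool your existing 40S, 80S and polysome fractions separately, load more and quantify against an input dilution series.
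3. The contact may be with nuclear pre-40S particles, which you discard when clearing the lysate. Probe that pellet, and check the chimeras for ITS1 or 5′ ETS sequence.

If the gradient remains ambiguous, run it with and without your psoralen crosslinking, reversing at 254 nm before the northern. Psoralen is inefficient, so even a modest shift supports dissociation. Alternatively, pellet through a short sucrose cushion at 50–100 mM KCl, or capture 40S rapidly and probe for your RNA. Include another Pol III transcript, such as U6, to gauge background.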